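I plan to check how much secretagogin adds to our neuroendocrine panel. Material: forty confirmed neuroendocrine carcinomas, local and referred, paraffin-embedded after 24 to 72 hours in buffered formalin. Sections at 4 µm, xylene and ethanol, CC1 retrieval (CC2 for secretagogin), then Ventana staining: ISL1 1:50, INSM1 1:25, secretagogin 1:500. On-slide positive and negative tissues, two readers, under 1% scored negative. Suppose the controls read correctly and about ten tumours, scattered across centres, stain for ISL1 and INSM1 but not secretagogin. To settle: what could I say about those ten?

ISL1 and INSM1 are nuclear transcription factors associated with neuroendocrine differentiation, whereas secretagogin is a calcium-binding protein involved in secretion. They need not be expressed together, and a poorly differentiated carcinoma can retain its neuroendocrine transcription factors while making little of its secretory machinery. Losing one marker while keeping the other two is therefore biologically unsurprising.

Could handling have produced the negatives, given that some blocks are referred and secretagogin has its own retrieval buffer? A failure of CC2 retrieval or of the 1:500 antibody should show in the positive tissue on the same slide. That control does not share each tumour's fixation history, but 24 to 72 hours in buffered formalin is a routine range, and two nuclear antigens have survived in each block. The negatives are also scattered across centres, whereas one laboratory's processing fault would cluster. An artefact would require selective loss of this one epitope in normally fixed tissue at several sites, which is too unlikely to change the reading.

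I can therefore report the ten as ISL1-positive, INSM1-positive, secretagogin-negative neuroendocrine carcinomas, with negative meaning that under 1% of tumour cells stain in this assay. Their diagnoses stand. Secretagogin adds nothing to their detection and would have missed them if used alone. If the other thirty all stain, its sensitivity in this series is 75%, with a 95% confidence interval of roughly 60 to 87%.

What it adds to the panel depends on the opposite pattern, so I will tabulate all three markers by case and count the tumours that are secretagogin-positive but lack ISL1, INSM1 or both.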